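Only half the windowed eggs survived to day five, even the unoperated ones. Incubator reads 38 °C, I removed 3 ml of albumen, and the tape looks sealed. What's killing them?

My first bet is dehydration, which can happen even under tape that looks sealed. Damage during windowing comes next, followed by a wrong temperature, infection or poor eggs. Assuming your unoperated eggs were also windowed, the surgery isn't the main problem, and 3 ml is a normal amount to remove.

Put a hygrometer and an independent thermometer at egg height today. Aim for about 60 to 70% humidity and 37.5 to 38 °C, since displays can be a degree out. Add a wide water tray, keep eggs away from the fan and open the door sparingly. Tape often lifts along creases once warm, so keep windows around 1 to 1.5 cm, use stretchy tape and recheck it the next morning.

Open the dead eggs, because they often tell you the cause. An enlarged air space and an embryo stuck to dry membranes suggest water loss. Death at about the windowing stage, or leaking yolk, suggests injury. To avoid that, rest the eggs on their sides, insert the needle at the blunt end pointing steeply down, and draw slowly so that the embryo drops before you cut. Cloudiness, smell or mould means infection. Wipe shells with 70% ethanol, use sterile tools and add a few drops of Ringer's with penicillin and streptomycin before sealing. No development at all suggests infertile or badly stored eggs, so use them within a week and store them at 13 to 16 °C.

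For the next batch, set ten intact eggs, ten with albumen removed only and ten fully windowed, and check them daily. If intact eggs die, it's the incubator or the eggs, so try a neighbour's incubator before changing supplier. Otherwise, the group where losses begin identifies the step. Make sure you seal the needle hole too, and that automatic turning is off after windowing. You should be able to get around 80% or more of windowed controls to day five.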